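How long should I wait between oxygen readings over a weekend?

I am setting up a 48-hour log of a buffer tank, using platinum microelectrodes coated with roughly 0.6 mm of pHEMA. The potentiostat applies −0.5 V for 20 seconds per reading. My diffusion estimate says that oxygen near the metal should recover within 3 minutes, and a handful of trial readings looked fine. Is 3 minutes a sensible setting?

I would use an hour. Your estimate covers replenishment, but pulsing these coated electrodes can also cause a cumulative rise in current magnitude. At roughly 0.1% per pulse, your 960 pulses could, by crude extrapolation, nearly double the apparent oxygen.

Set the minimum interval to kT/E, with k the percentage gain per pulse, T the run length and E your percentage tolerance. Accepting 5% gives 0.1 × 2,880 / 5, or about an hour. A coating that thick takes over half an hour to respond anyway.

That k is only loosely established, so rehearse the full weekend in protein-free buffer at steady oxygen and temperature. Read at least three sensors hourly and another three at any alternative interval you want. Fit the magnitude, averaged over each pulse's final 5 seconds, against time, and calculate k = 100 × slope × interval / initial magnitude.

If they climb or separate too much, pulse less often, because one correction will not suit them all. Bracket the real run with air-saturated readings too.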